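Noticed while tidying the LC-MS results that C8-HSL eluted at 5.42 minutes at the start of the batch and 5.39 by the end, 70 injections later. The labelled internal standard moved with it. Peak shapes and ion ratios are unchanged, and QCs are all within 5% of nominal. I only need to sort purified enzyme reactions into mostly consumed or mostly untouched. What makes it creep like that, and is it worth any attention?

It's not worth any attention. A shift of 0.03 minutes is about two seconds, or 0.6%, which is normal over 70 injections. The internal standard moved with the analyte, and your ion ratios and QCs held, so both identification and quantification are sound.

The likeliest cause is the column or room warming slightly during the run, which makes compounds elute earlier. Small changes in mobile phase composition or the column settling in with repeated injections can do the same, and there's no need to work out which.

Go ahead and sort the reactions by their analyte to internal standard ratio relative to your no-enzyme control. I'd only look again if a future batch had peaks nearing the edge of the acquisition window or QCs starting to fail.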